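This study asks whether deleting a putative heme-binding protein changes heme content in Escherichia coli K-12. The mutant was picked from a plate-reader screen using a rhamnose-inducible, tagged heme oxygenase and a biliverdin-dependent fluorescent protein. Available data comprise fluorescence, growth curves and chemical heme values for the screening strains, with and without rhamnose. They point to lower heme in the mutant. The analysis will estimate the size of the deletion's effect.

The primary comparison will use newly prepared empty-vector strains. Existing samples cannot serve, because all carry a sensor that consumes heme and may be expressed without rhamnose. A chemically confirmed deficit in such cells can become an increase when the sensor is absent.

1. Both genotypes will be grown with induced sensor, uninduced sensor and empty vector, in biological replicates matched for medium, heme supply and harvest time.
2. Chemical heme per unit biomass will give R = mutant / wild type in each condition. The empty-vector R alone will be reported as the deletion's effect.
3. For each sensor condition, we will estimate log(R with sensor) − log(R with empty vector) and its confidence interval. A clear departure from zero will indicate construct dependence, even if induced and uninduced ratios match.
4. Uninduced cells will be blotted for the oxygenase tag.
5. Empty-vector samples will undergo both pyridine hemochrome and porphyrin fluorescence assays, subtracting an unheated blank from the latter to remove existing protoporphyrin. Disagreement will be reported as unresolved.

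Evidence for reversal is narrow, and leakage is an unproven cause, so no direction is assumed.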